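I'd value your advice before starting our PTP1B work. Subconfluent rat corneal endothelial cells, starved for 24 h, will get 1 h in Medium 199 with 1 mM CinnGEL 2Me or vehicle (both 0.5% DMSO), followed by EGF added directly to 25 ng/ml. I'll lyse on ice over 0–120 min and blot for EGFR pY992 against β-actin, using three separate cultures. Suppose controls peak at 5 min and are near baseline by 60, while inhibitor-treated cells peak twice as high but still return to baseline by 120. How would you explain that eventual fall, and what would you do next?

The tempting wrong conclusion would be that the fall shows PTP1B recovering its activity. Working backwards, the vehicle and actin controls could look perfect while missing a change in the amount of receptor. The pY992 signal depends on both how much EGFR remains and what fraction is phosphorylated. EGF at 25 ng/ml drives internalisation within minutes and can cause substantial lysosomal degradation over one to two hours. Other phosphatases, including TCPTP, also act on EGFR. Together, these could readily return the signal to baseline with PTP1B fully inhibited.

Could the inhibitor nevertheless wear off? EGF is added directly, so there is no washout, and most of a very large dose would have to disappear within three hours. That is the less likely explanation.

The dose matters more for interpreting the higher peak. One millimolar is far above the micromolar range expected for this inhibitor, and at 0.5% DMSO it requires a 200 mM stock. Precipitation and off-target effects are plausible, and the vehicle controls for neither. The concentration and solubility therefore need checking before the doubling is credited to PTP1B alone.

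The likeliest reading is that inhibition increases early phosphorylation, while receptor downregulation and the remaining phosphatases still end the signal. The next step is to blot the same lysates for total EGFR and follow both EGFR/actin and pY992/EGFR. Loss of receptor that is rescued by bafilomycin would support degradation, although the rescued receptor need not stay phosphorylated. Stable receptor with falling pY992 would indicate dephosphorylation, whose rate can be compared by adding an EGFR kinase inhibitor at the peak. A titration over roughly 1–100 μM and PTP1B knockdown would then test specificity.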